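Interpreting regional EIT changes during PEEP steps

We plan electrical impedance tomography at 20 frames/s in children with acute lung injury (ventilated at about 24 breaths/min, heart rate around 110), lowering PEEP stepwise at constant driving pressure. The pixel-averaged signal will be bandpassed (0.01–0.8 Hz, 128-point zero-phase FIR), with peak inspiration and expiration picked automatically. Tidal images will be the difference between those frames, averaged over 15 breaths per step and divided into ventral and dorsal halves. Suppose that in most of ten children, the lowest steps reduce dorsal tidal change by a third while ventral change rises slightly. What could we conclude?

Lung impedance rises as air enters, so the difference between inspiratory and expiratory frames tracks regional tidal volume. With driving pressure constant, changes in that difference also track regional compliance, provided the breaths are passive.

Here breathing is at 0.4 Hz, inside the passband, while the heartbeat at about 1.8 Hz lies well outside it. Could the processing pick the wrong frames and create the pattern? A zero-phase filter adds no delay, although smoothing an asymmetric breath can move its apparent peak slightly. Each breath spans 50 frames, and on a rounded waveform an error of two frames costs only roughly 3% of the amplitude. The same frames serve both halves of the image, and the same processing applies at every step, so any such bias largely cancels. It could not plausibly remove a third of the dorsal signal at the lowest steps while the ventral signal rises.

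You could therefore conclude that, in most of these children, the lowest PEEP steps reduce dorsal tidal ventilation and compliance in the imaged slice by about a third, shifting ventilation ventrally. In supine patients this is the expected pattern of dependent derecruitment, and the small ventral gain fits relief of overdistension. The step at which dorsal tidal change begins to fall marks, for each child, where PEEP becomes too low to keep that dependent lung open.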